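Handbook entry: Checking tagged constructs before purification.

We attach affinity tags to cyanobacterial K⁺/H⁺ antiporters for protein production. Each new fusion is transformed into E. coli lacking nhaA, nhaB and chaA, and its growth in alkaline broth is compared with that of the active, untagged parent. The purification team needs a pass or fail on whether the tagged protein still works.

A quick check in broth with 87 mM KCl can pass a dead fusion, because extra potassium lets the host grow at pH 8.0. Raising that broth to pH 8.5 can fail a good one.

1. Omit KCl and hold the pH at 8.0, so that growth depends on the plasmid. Use 10 g tryptone and 5 g yeast extract per litre with 100 mM HEPES–Tris. Avoid NaCl, KOH and NaOH.
2. Include the parent, empty vector and a Na⁺(Li⁺)-only antiporter, which exposes rescue by trace sodium.
3. Preculture at pH 7.0 without KCl to OD600 1.0, then dilute 1:100 for an even start.
4. Measure OD600 after 24 hours at 37 °C, since rescue may start late.
5. Require growth of all strains at pH 7.0, and of only the parent among the controls at pH 8.0. These settings are not widely validated. If necessary, find the mildest pH between 7.5 and 8.5 that separates the controls.
6. Recheck failures with 87 mM KCl for low affinity. Verify passes by acridine orange dequenching in everted vesicles with sodium-free KCl.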